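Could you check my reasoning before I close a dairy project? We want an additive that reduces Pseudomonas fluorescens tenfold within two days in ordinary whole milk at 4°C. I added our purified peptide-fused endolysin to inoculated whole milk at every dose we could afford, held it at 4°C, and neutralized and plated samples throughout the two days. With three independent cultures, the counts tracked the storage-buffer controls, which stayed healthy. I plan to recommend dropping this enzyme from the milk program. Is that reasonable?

A viable count measures killing in the particular liquid where enzyme and cells met. That matters when a fusion is dismissed after a screen in one laboratory buffer, since a different buffer, pH or contact time may reveal substantial activity. Your cells met the enzyme in the very milk you need to protect, at its storage temperature and for the full time allowed. Your negative result answers the question, so go ahead with the recommendation.

For the report, calculate log10(control CFU/treated CFU) at each dose and sampling time, keeping the three cultures separate. Plot those values against your target, which is a log reduction of one. Show all the doses, because the response need not rise steadily with concentration. Provided the values and their scatter fall clearly short, close the project.

You do not need a panel of alternative buffers, as success in one would not make the enzyme work in cold milk. Word the conclusion as no detectable killing of this strain in whole milk at 4°C over two days at the doses tested.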